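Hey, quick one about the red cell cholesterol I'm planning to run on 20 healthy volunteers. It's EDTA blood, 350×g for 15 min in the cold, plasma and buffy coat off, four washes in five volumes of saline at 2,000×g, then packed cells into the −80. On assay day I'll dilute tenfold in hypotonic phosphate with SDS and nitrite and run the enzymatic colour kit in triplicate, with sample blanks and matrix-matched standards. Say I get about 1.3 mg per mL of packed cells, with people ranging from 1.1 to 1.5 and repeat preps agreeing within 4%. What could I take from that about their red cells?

You could take it that their red cells carry a normal amount of cholesterol, with fairly little variation between people. Your 1.3 mg/mL is about 3.4 mmol per litre of cells, or roughly 0.12 pg per cell assuming a 90 fL volume. Essentially all of that is unesterified membrane cholesterol, since mature red cells have no organelles or lipid stores.

Plasma trapped in the pellet would read in the kit too, but your washes take care of it. Plasma starts at roughly 2 mg/mL, and even if each wash diluted it only sixfold, four would give about 1,300-fold. That leaves under 0.002 mg/mL in fluid that makes up a small part of the pellet, so well below 0.1% of your signal. The sample blanks and matched standards cover the haemoglobin colour.

The range is about 15% either side of the mean, against 4% agreement between preps, so the people at 1.1 and 1.5 really do differ per volume of cells, though I wouldn't rank two who are only 0.05 apart. It would make a sensible healthy baseline for your method.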